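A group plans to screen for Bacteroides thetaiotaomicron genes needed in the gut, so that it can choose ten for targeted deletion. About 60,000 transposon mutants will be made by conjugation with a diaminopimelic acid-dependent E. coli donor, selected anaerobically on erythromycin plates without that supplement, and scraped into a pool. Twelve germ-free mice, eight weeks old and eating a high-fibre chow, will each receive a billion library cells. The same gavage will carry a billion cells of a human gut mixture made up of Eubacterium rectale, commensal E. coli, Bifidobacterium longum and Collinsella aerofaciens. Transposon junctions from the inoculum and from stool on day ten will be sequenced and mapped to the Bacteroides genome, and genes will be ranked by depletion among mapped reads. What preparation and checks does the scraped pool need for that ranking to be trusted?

The evident worry about a scraped pool is surviving E. coli donor. Without diaminopimelic acid, however, the donor cannot build its wall and lyses as it attempts to grow. Neighbouring bacteria might release a little of the compound, but a crippled laboratory strain is very unlikely to persist against the commensal E. coli deliberately included in the gavage. Any passing metabolic effect would be small beside that community's.

Donor DNA could still yield transposon reads, especially in the inoculum. Those junctions adjoin plasmid sequence, so they will not map to Bacteroides and cannot enter a ranking based on mapped reads. The same reasoning covers transposon transfer into another species. Untransformed Bacteroides carried off the erythromycin plates contribute no junctions, and would compete with all the mutants.

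Plate growth will make some mutants more abundant than others, but comparison with the inoculum accounts for that. Mutants unable to grow on the plates will be absent, which limits coverage without creating false depletion.

Random loss matters more. The dose provides 1,000,000,000/60,000, or about 17,000, cells per mutant on average, so sampling at gavage is ample. Stomach passage and competition for limited niches could nevertheless eliminate rare mutants by chance, and a larger dose need not establish more of them. Such losses should vary among insertions and among the twelve mice, whereas real defects should recur. Further purification would not help.

Finally, neighbours may rescue some mutants by sharing breakdown products of fibre, and expose others by competing for nutrients. Those effects are part of fitness in this diet and community.

The pool therefore needs only ordinary preparation: scrape it into reduced medium, mix thoroughly, freeze glycerol aliquots, and sequence a sample of the suspension actually gavaged. No donor-removal step or dedicated contamination check is warranted, and extra outgrowth could skew the library. When choosing the ten genes, require depletion across several well-represented insertions and most mice. With that precaution, the strongest hits are likely to reproduce as deletions, and it is very unlikely that donor carryover will affect their ranking.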